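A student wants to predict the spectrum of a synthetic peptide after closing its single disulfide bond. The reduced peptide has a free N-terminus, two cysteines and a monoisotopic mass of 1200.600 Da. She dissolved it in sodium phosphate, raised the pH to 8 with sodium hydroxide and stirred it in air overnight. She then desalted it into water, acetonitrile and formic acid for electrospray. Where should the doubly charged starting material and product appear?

Begin by listing everything that touched the peptide, because each peak reflects the starting mass plus whatever chemistry occurred in the tube.

Suppose the list includes a trialkylamine. Even fresh or distilled, it can carry its corresponding aldehyde, which condenses with the N-terminus and releases water. The shift is therefore the aldehyde mass minus 18.011 Da. Formaldehyde from trimethylamine gives +12.000, acetaldehyde from triethylamine gives +26.016, and propionaldehyde from tripropylamine gives +40.031 Da. Pretreating the base with a primary amine ties up the aldehyde and suppresses these products.

Her base was sodium hydroxide, and neither the buffer nor the solvents contained a trialkylamine. That term drops out, so the ordinary calculation holds and no pretreatment is needed.

Closing a disulfide removes two hydrogen atoms, or 2.016 Da, leaving 1198.584 Da. Electrospray then adds z protons, so m/z = (M + 1.0073z)/z. With z = 2, she should look for the reduced peptide at 601.307 and the product at 600.299. Their isotope envelopes overlap, so she should compare them after chromatographic separation.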